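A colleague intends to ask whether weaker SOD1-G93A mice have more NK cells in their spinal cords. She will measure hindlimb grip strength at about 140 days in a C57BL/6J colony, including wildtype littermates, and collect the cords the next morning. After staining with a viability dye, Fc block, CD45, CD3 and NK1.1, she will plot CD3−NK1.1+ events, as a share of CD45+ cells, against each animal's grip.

The main change this plan needs is a way to tell whether the gated cells are myeloid. At this age and on this background, a larger fraction of spinal microglia stain for NK1.1 in mutants than in littermates, and stained CD45-high F4/80+ cells are more frequent too. This occurs despite Fc block and viability staining, with one panel at minimum. Her gate would accept such cells, so a correlation with grip would not by itself implicate NK cells. Other groups' findings are mixed, which is why she should examine her own cords as follows.

First, she should keep her current reagents and add CX3CR1, CD11b, F4/80 and either NKp46 or CD49b.

Second, she should prepare an NK1.1 fluorescence-minus-one tube and a matched isotype tube, with spleen to show true positive staining. She should read NK1.1 separately in CD45-intermediate CX3CR1+ microglia, CD45-high F4/80+ cells and lymphoid cells, each against its own background.

Third, and most important, she should backgate single, live CD45+CD3−NK1.1+ events onto CD45, CX3CR1 and F4/80 in both genotypes. If few are myeloid in both, her frequencies are free of this problem. That could well happen, since myeloid staining can increase without significantly expanding the gate's share of leukocytes.

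Fourth, if many are myeloid in either genotype, she should try excluding them and recounting, whether or not their signal exceeds background. She should not simply discard CD11b+ events, which include mature NK cells.

Finally, she should confirm the remaining cells with the second NK marker.

This procedure has not been shown to count more accurately than the conventional gate, but it is practical and lets her see what she is plotting. I recommend going ahead with the expanded panel and correlating grip with the confirmed, nonmyeloid frequency.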